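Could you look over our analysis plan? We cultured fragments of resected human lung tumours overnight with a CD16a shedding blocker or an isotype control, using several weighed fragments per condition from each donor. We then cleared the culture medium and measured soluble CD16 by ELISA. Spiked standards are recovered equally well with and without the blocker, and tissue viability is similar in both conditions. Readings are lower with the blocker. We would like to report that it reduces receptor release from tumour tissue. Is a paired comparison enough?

Yes, a paired comparison suits these data. Tumour samples cause trouble when blockade is inferred from surface staining. In treated animals, tumour NK cells and macrophages can carry less CD16a despite an effective combination, probably because synthesis and internalisation also govern the surface pool. That is why blood NK cells are used to show blockade in vivo. Your ELISA measures the released receptor itself, which is the quantity in your claim, so you can proceed as planned.

1. Read each concentration from the standard curve, checking that it lies within the working range.
2. Multiply by the medium volume and divide by fragment mass.
3. Average the fragments for each donor and condition.
4. Calculate percentage inhibition for each donor as 100 × (1 − blocker/isotype).
5. Run a paired test on the log-transformed values, with donors as replicates, and give a confidence interval.

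Your recovery and viability checks address assay interference and tissue death. Describe the analyte as soluble CD16a/b unless the kit distinguishes them, since neutrophils release CD16b.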